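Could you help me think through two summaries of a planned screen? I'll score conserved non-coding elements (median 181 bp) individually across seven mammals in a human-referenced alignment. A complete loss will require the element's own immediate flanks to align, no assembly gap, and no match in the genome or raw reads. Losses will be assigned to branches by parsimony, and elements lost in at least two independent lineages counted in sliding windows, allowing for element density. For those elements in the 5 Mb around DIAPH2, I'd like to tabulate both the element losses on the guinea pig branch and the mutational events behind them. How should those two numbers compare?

The two counts would diverge if single deletions commonly removed several neighbouring elements. Conserved elements cluster, so a deletion of tens of kilobases could do this, and correcting for element density would not fully remove the resulting hotspot. The question is whether such losses survive each step of the screen.

The flank requirement is intended to establish orthology, but it also selects for small lesions. An element inside a large deletion loses its own immediate flanks and is not scored, while an element at the edge loses at least its inward flank. For two neighbours both to qualify, aligned sequence must survive between them, which implies separate lesions. The exception would be elements so close that they effectively share flanks, and these would have to be common to alter the total much.

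The gap and raw-read filters remove artefacts and relocated elements without multiplying counts. Parsimony assigns each loss to a branch once, although on the long guinea pig branch one element may have vanished through several successive mutations, so the inferred event count is a minimum. Requiring loss in a second lineage only narrows the set. Overlapping windows can count an element repeatedly, so the table should use unique elements.

The two numbers should therefore be equal or nearly so, with about one separate local loss event per scored element. Events can be tabulated as distinct alignment gaps, merging any elements that share one. Large deletions spanning many elements may exist around DIAPH2, but this screen would omit them from both counts.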